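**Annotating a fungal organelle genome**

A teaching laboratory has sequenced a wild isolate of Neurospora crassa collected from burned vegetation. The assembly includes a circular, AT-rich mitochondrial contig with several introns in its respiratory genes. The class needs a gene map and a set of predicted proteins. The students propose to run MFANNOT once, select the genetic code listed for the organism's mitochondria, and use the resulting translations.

Mitochondrial contigs commonly emerge as a by-product of whole-genome sequencing, because cells carry many copies of the organelle's DNA. An annotator then uses homology and a genetic code to locate genes and translate them. The code thus influences both the boundaries and the amino acids reported.

These two roles conflict in Saccharomyces and other yeasts annotated with table 3. With that setting, MFANNOT admits AUA as an initiator and often extends genes into upstream DNA. For those organisms, boundaries are taken from a table 4 run and translation is done afterward with the appropriate code.

Neurospora is a filamentous fungus whose mitochondria use table 4 itself. CUN specifies leucine, internal AUA specifies isoleucine, and UGA specifies tryptophan. The setting responsible for the extensions never enters the analysis, and the students' proposal is sound.

The class should run MFANNOT with `-g 4` and retain both the map and the proteins. As with any automatic annotation, they should review gene completeness and exon junctions against curated homologs. A separate translation step is unnecessary.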